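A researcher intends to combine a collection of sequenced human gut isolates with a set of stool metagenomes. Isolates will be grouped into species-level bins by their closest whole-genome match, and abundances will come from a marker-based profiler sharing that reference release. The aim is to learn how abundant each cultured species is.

**1. Why isn't matching the labels enough?**

Although most agree, a profiler can repeatedly assign one bin's genomes to another. Direct matching then gives spurious absences or borrowed abundances.

**2. What should come before merging?**

With little evidence on how often this occurs, every bin needs testing. Simulate reads from a few members apiece and from genomes failing the similarity cutoff, then run each through the identical profiling workflow.

**3. What should be done with the answers?**

A workable rule, whose downstream value is unconfirmed, is to let the profiler name consistently conflicting bins and cutoff failures. Merge on those names.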